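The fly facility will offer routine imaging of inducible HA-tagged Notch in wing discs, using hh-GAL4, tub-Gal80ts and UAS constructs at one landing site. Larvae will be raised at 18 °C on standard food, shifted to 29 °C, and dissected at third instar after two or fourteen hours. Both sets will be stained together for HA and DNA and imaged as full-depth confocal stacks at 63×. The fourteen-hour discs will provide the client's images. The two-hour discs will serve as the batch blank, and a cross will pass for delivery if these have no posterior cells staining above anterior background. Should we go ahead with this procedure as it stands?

I need the blank to be negative whenever a cross is behaving properly. For the two-hour discs, that requires Gal80ts to hold at 18 °C, and two hours at 29 °C to be too short for any posterior cell to make detectable Notch-HA.

The first requirement is reasonable, and a leak is what the blank ought to catch. The common landing site removes position effects between constructs, staining together controls antibody variation, and the anterior compartment supplies a sensible background. Endogenous Notch carries no HA, so it will not interfere.

The second requirement worries me. Gal80ts systems usually take many hours to reach full expression, but that says little about when the first cells turn on. GAL4 is already present in posterior cells, waiting to be released. Once the food warms, the cells with the most GAL4 or least Gal80 can start transcribing. Even a long Notch transcript can be made and translated in tens of minutes, and HA staining will detect the protein in the ER and Golgi without its reaching the surface. Full-depth stacks at 63× are well suited to finding a few such cells, and the rule fails a cross on any of them.

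Slow warming of the vials could keep some batches negative, and I don't know the exact onset for these constructs. But then acceptance would depend on food volume and handling time. A positive two-hour disc could mean either leakage or prompt, correct induction, so the facility could reject its best crosses. Meanwhile, a cross that never expresses would pass.

I would not go ahead as written, because the two-hour discs are an early induction sample and carry a real risk of failing good crosses. I would use siblings kept at 18 °C throughout as the blank, matched by developmental stage and stained alongside, and pass a cross when those are negative and its fourteen-hour discs show clear posterior HA.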